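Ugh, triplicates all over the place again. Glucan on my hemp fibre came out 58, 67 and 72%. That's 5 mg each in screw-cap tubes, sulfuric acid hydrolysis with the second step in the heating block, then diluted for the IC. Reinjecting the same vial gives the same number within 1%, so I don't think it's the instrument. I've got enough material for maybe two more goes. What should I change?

I'd change the strong acid step first. Hemp fibres clump, and any core that the acid misses survives the second step, giving low, scattered glucan. Your reinjections do clear the instrument.

Before using more material, spin down the old hydrolysates if you have them. Pale fibres in the 58% tube point to incomplete dissolution, while a low liquid level suggests a leaking cap. Also make fresh dilutions from each, mixing well. If those agree, dilution was the problem.

Weighing and sampling are the next suspects, since 5 mg is vulnerable to static and stray bits of shive. Cut all the remaining fibre to under 1 mm, mix and dry it, and weigh on a balance reading to 0.01 mg or better.

For each 5 mg, add 100 µL of 72% acid and hold at 30 °C for an hour, working it with a thin glass rod every ten minutes until no fibres remain. Rinse the rod into the tube with 2.8 mL of water, mix, and heat at 120 °C for an hour. Weigh the capped tubes before and after to catch evaporation, and include a glucose recovery standard.

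Rehearse on filter paper until triplicates agree within about 3%, then commit one go of hemp. If only the hemp still scatters, ball-mill the remainder and extend the strong acid step to two hours.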